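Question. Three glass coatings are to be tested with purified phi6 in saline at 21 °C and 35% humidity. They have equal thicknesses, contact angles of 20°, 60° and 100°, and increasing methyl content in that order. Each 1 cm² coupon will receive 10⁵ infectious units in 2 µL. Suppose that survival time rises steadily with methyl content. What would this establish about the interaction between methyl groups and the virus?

Model answer. Along this series, the space taken up by the dose changes in step with the property of interest. A constant amount in a shrinking space forms a concentration series, and an unintended concentration series can produce a trend just as orderly as the intended variable can.

Although the coupons are the same size, the liquid covers only about 12, 5 and 2.5 mm² of them. The deposits thus hold roughly 8,000, 20,000 and 40,000 units/mm². On coated glass, higher density prolongs detectable infectivity, so this ranking is expected even if methyl groups never interact with the phage. The trend would establish no such interaction.

Because survival depends strongly on infectious units per area actually wetted, the comparison needs to be made at one density. The preferred method is to hold the same dose and volume on the same marked area, verifying that it neither contracts nor leaks. Otherwise, load 1.2 × 10⁵, 5 × 10⁴ and 2.5 × 10⁴ units respectively, giving 10⁴ units/mm² throughout, and state the doses and drying times. Include a tenfold lower density on every coating, and ask whether the trend remains within each density level.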